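# Measuring conditional knockout effects in mouse skull defects

## What pooled microCT can miss

In 1 mm parietal defects in 8–12-week-old mice, pooled microCT can miss a knockout effect that site-by-site histology detects. Expect roughly 60% of new bone area on the dural surface at week five, 30% at the leading edge and 10% on the outer surface.

Induced just after surgery, SMA-CreERT2 labels the outer surface and leading edge but few dural cells. Under parathyroid hormone (PTH) treatment, deleting the PTH receptor with this driver reduces new bone at the two targeted sites. Dural bone changes little because the driver largely misses the cells forming it.

Pooling dilutes such losses:

Overall fractional loss = sum of (each site's share × its fractional loss).

Halving outer and edge bone would remove only about 20% of new bone, and including old bone shrinks the percentage further. Whether dilution explains the negative microCT result is not established. Noise or poor detection of thin bone could also be responsible, so more mice or better microCT analysis might suffice. Tracing by site works either way.

## Check where the driver recombines

Trace the three sites in a few control defects, and inspect injured Ai9 reporter mice given your deletion tamoxifen schedule. If much new bone lies at poorly labeled sites, analyze by site. If labeling covers the main bone-forming sites, pooled microCT may suffice. If you cannot check, analyze by site.

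## Trace the three sites separately

1. Prespecify new bone area at the targeted sites as the primary outcome.
2. Give tamoxifen to knockouts and Cre-negative controls. A workable schedule is 1 mg per mouse intraperitoneally on days −2, 2, 4, 6 and 14 relative to surgery.
3. Harvest at week five, preserving both bone surfaces. Cut 10 μm sagittal sections through the decalcified defect's center and stain with hematoxylin and eosin.
4. Distinguish new from old bone by the cement line, staining and collagen alignment. Trace it separately above the old outer cortex, beyond the cut edge and beneath the old inner cortex. Measuring only inside the hole discards surface bone.
5. Compare genotypes within each site. For drug responses, include vehicle groups and test the genotype-by-treatment interaction.

## When pooled microCT is enough

Col1a1(2.3)-CreERT2 reaches all three sites. Deleting the PTH receptor with it reduces new bone at each under PTH, and microCT detects that loss.

The mismatch between readouts is shown for SMA-driven PTH receptor deletion under PTH. It is not established for other restricted drivers, critical-size defects or other ages. Whenever your driver misses a major bone-forming site, trace by site before concluding that the knockout has no effect.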